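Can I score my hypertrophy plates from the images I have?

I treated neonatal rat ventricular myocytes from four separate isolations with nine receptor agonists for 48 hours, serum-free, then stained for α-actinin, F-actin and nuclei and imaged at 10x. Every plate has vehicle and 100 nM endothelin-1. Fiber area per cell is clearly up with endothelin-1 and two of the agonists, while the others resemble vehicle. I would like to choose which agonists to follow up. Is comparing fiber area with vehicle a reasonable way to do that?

Fiber area is a useful hypertrophy readout when it tracks the hypertrophic gene response, and whether it does depends on the cells. In flat cultures of human iPSC-derived cardiomyocytes, the two can come apart, possibly because of structural immaturity. Endothelin-1 can actually lower their detected fiber area, and compounds that raise NPPA or NPPB mRNA severalfold can escape both morphology and proBNP staining. With those cells, every compound needs qPCR before being called inactive.

You are using neonatal rat myocytes, where fiber area does follow hypertrophic gene expression, so go ahead with your comparison.

1. Check focus, staining and nuclear counts. Set aside doses that cause obvious cell loss, since injury distorts morphology.
2. Apply the same segmentation settings to treated and vehicle wells, and inspect a few masks by eye.
3. Calculate α-actinin and F-actin fiber area per cell for each well. Prefer these to whole-cell area, which can respond less clearly.
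4. Average the replicate wells for each treatment and divide by the matching vehicle mean. Each isolation contributes one ratio, so your sample size is four, however many cells you imaged.
5. Confirm that endothelin-1 worked in each isolation. A fiber area increase of roughly half is a reasonable expectation, although it varies with culture conditions.
6. Take the logarithms of the ratios and calculate a mean and confidence interval for each agonist. If you run significance tests, allow for the nine comparisons.
7. Follow up agonists whose increase is reproducible and exceeds ordinary vehicle variation. Brighter cytoskeletal staining is useful support. Repeat any agonist whose interval spans both no change and an effect you would care about.

Report the remainder as showing no detectable fiber area increase at that dose and time. Your existing images are enough to make this selection.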